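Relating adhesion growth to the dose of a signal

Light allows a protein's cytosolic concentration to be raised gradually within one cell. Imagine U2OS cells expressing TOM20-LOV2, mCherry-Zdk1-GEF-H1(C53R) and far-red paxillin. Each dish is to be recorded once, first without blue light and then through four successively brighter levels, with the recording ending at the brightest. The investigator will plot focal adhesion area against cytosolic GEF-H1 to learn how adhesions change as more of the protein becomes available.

The choice of anchor depends on which way the cargo must travel. When an experiment requires GEF-H1 to return to mitochondria, darkness alone is insufficient evidence that it has done so. After sustained illumination of transiently transfected U2OS cells, even the redesigned moxBFP anchor recovers this cargo in only around half of them. The plain anchor is thought to recapture poorly, on no more than anecdotal grounds. Recovery experiments therefore require the return to be verified in each cell.

In the present design, the light only increases, and each recording ends at the highest level. No measurement depends on return. Plain TOM20-LOV2 is a sound anchor for such graded release, and the ordinary procedure applies.

First, protect the cells from stray blue light and record baseline images of mCherry and paxillin. Choose healthy cells with visible mitochondrial cargo, using criteria fixed in advance.

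Second, apply dim light at about 427 nm. A power of about 3 μW is a reasonable starting point, and a spare dish can be used to find four levels that give distinguishable release. Hold each level for the same time in every dish.

Third, measure cytosolic mCherry by epifluorescence at each level, avoiding the nucleus and areas rich in mitochondria. Subtract background and express the signal relative to baseline. This serves as the dose, since equal illumination need not free equal amounts in different cells.

Fourth, segment the adhesions with one consistent rule and plot their area against dose for each cell. Because adhesions take time to grow, the curve describes the response under the chosen timing.

Finally, repeat with independent transfections, and give the same illumination to cells whose cargo lacks GEF-H1 to control for light and elapsed time.

The investigator should keep the plain anchor and analyze every cell that meets the usual quality criteria.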